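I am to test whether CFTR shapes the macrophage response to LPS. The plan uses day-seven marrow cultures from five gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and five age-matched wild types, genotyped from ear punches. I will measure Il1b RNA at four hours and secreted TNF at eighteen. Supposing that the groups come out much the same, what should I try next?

Before adding mice, I notice that nothing here measures my zero. I am trusting a promoter to keep a gene quiet. If a gene assumed silent still yields product, both groups have the thing under test, and its contribution looks too small. Malaria workers face this when they silence a parasite surface protein to measure antibody binding to it: they underestimate its share, probably because some remains on display.

My equivalent is the human CFTR put in to protect the intestine. An ear punch tells me nothing about where it is expressed. I could end up reporting that CFTR doesn't matter without ever having removed it.

Indeed, this strain's macrophages are known to express human CFTR RNA at about the normal mouse level. The reason is unknown and functional rescue is only plausible, but matching responses cannot establish dispensability. Larger groups won't fix that, and fresh stock is unlikely to.

I will repeat the work in transgene-free nulls and wild-type littermates. If gut obstruction is prohibitive, I will use LysM-Cre deletion with Cre-matched controls and measure its efficiency. Either way, I will assay DNase-treated macrophage RNA for mouse and human CFTR, with wild-type macrophages and CFTR-expressing human epithelial cells as positives, then blot with an antibody recognising both.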